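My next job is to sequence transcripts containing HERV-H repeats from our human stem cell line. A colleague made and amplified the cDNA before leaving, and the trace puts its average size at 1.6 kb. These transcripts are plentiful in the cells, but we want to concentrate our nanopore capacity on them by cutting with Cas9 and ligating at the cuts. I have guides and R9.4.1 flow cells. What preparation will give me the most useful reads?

Amplified cDNA is crowded with ends, and every one retains a 3′ hydroxyl when its phosphate is removed. Three times the micrograms divided by the length in kilobases gives nearly 4 pmol for my 2 µg, almost twenty times the figure for 30 kb fragments. The likely consequence is that adapters ligate by their phosphorylated strand only, ride through the washes, and sit in pores with no insert to feed. With phosphatase as my only protection, I would expect most available pores to show adapter and fewer than a tenth to be reading.

The decisive move is to add a nucleotide that has no 3′ hydroxyl. I'll set up 50 µL in transferase buffer with the 2 µg of cDNA, 0.1 mM ddGTP, 0.25 mM CoCl₂ and 20 U terminal transferase. After two hours at 37 °C, I'll kill the enzyme at 75 °C for 20 minutes and clean on beads.

Next comes heat-labile phosphatase (37 °C, 30 minutes), with inactivation at 80 °C for five minutes. Only then do I create the ends I want, using 10 pmol of Cas9-guide complex (37 °C, 15 minutes).

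Cas9 doesn't let go, so leaving it would give me mainly PAM-side reads and about a quarter of the data. Thermolabile protease removes it (56 °C, 10 minutes) and is then inactivated (70 °C, 15 minutes), subject to the supplier's conditions. Last come dA-tailing, adapter ligation and a 0.4× bead cleanup with Short Fragment Buffer.

There is little independent validation, although abundant human repeats on this chemistry are the best-supported case. I want almost no adapter signal during the first half hour. I'll log reads per available pore per minute so that flow cell quality doesn't confuse comparisons, and confirm that both directions appear at each guide. A foreign spike-in containing a guide target will reveal artificial joins to the cDNA.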